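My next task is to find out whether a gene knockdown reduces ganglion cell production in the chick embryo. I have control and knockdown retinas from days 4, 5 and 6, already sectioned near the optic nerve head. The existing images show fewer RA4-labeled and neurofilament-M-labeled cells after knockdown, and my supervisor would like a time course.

I cannot yet say which neurons are missing. Both labels appear temporarily in precursors of every neuronal type, and neither a migratory profile nor a place beside the vitreous establishes identity.

I will build the curve from fresh staining instead, counting nuclei with Islet1 and no Prox1 in embryos of matching stage. For day 6, I will also discard choline acetyltransferase-positive cells or check against Brn3a, since early cholinergic amacrine cells share that profile. Should the knockdown turn out to hasten development, the younger samples will get that extra step too.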